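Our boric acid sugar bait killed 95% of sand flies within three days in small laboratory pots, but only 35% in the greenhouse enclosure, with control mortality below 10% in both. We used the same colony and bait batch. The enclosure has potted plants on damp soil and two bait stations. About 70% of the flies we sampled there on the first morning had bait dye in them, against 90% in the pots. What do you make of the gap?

My best bet is that the greenhouse flies are swallowing a smaller dose. Dye shows that a fly fed, but not how much or how often. At the potency seen in pots, 70% feeding should give roughly 70 to 75% mortality, so finding the bait explains only part of the gap.

In order, I'd consider these causes:

- Plant sugars and soil moisture allow smaller, fewer bait meals, so flies die later or recover. More stations near resting sites, or a stronger bait that they still accept, should help.
- If bait was the only drink in the pots, thirst may have inflated the 95%. Controls wouldn't show this, because their sugar doubles as clean water.
- The stations dry out after the first night. Use reservoirs with wicks, or refresh them daily.
- Your sample overstated feeding, if collected near the stations. Sample foliage, soil and walls too.

The quickest test is to run small pots with fresh bait alone, bait plus a separate water wick, bait plus damp soil, bait plus a plant cutting, and greenhouse-aged bait, each with a matching control without boric acid. If the wick lowers the kill, include water in future pot tests. Also move some dyed flies from the enclosure into the lab on plain sucrose the first morning, alongside dyed flies from pots. If only the pot flies mostly die, the initial dose differs. If both survive, the 95% depended on continued exposure.

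Follow the next enclosure run for seven days and log temperature, since boric acid acts slowly, especially in cool conditions. If mortality still plateaus, try spraying the bait on nonflowering foliage.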